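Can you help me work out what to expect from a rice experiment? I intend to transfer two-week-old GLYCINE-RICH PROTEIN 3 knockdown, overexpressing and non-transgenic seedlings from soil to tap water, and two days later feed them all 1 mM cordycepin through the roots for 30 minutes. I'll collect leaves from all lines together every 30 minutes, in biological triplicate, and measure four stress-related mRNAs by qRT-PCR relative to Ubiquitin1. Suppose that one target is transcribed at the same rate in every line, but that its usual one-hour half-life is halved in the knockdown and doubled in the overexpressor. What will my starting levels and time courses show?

Expect starting levels of about 0.5 in the knockdown, 1 in the non-transgenic plants and 2 in the overexpressor. Once transcription stops, the target will fall fastest in the knockdown and slowest in the overexpressor.

Steady-state abundance equals the transcription rate divided by the decay constant, so with equal transcription it is proportional to half-life. After an effective block, each line should retain the following percentages of its own starting amount.

| Minutes after block | Knockdown | Non-transgenic | Overexpressor |
|---|---|---|---|
| 0 | 100 | 100 | 100 |
| 30 | 50 | 71 | 84 |
| 60 | 25 | 50 | 71 |
| 90 | 13 | 35 | 59 |
| 120 | 6 | 25 | 50 |

On a logarithmic axis these are straight lines, with the knockdown twice as steep as the control and the overexpressor half as steep. There may be a short initial plateau while cordycepin reaches the leaves. If decay instead begins during the feed, your first samples will be slightly further apart than 0.5:1:2, but the subsequent slopes will be unchanged.

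Cordycepin also stops Ubiquitin1 transcription, so could the reference obscure the pattern? It would have to decay nearly as fast as the target or behave differently between lines. Ubiquitin transcripts are generally fairly stable, and nothing here suggests such a difference. Shared reference decay subtracts the same amount from every decay constant. For illustration, a ten-hour reference half-life would give apparent half-lives of roughly 32, 67 and 150 minutes, leaving the lines clearly separated and in the same order.

Plot starting abundance relative to the non-transgenic plants, then normalise each time course to its own first point and fit the declining portion. The half-lives should come out near, or somewhat above, 30, 60 and 120 minutes.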